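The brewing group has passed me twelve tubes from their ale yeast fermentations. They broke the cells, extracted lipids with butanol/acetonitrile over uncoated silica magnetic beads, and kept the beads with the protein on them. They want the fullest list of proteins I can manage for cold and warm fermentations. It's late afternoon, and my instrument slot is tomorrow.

Leaving ordinary trypsin on these aggregates at room temperature tonight would be convenient, but could lose me about a fifth of the list. I'll use heat-stable rapid trypsin in its own buffer, at 1:10, shaking for 40 minutes at 60 °C. I can't be sure the benefit carries over to yeast, so I'll try both ways on four equal portions each. Protein counts, coverage and reproducibility will settle it. Missed cleavages could point me to the poorer method, because they say nothing about protein that stays on the beads.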